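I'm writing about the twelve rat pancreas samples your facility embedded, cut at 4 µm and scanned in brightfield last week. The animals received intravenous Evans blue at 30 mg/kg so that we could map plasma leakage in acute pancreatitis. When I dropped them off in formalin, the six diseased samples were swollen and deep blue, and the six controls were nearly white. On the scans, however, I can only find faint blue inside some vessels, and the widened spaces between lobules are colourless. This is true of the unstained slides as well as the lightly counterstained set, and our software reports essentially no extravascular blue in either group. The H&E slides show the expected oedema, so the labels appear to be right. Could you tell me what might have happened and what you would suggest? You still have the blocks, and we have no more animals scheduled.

The likeliest explanation is that thin wax sections in brightfield are missing the leak. Blood in vessels can stay blue while leaked dye is invisible, even in a deep blue organ and without a counterstain. The leaked dye may be too faint at 4 µm, may have washed out during formalin storage and our processing through alcohols to wax, or both. The original colour and the oedema both support real leakage, so please don't treat the software result as a negative.

Recutting is unlikely to reveal the dye, but I suggest trying the following on two diseased and two control blocks:

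- We can immunostain for rat albumin, which Evans blue binds and formalin fixes in place. This is your best chance of a map, although it shows leakage over the whole illness. More albumin between lobules than in controls would confirm that the scans missed the leak. We would quench peroxidase and include a diseased section without primary antibody, since red cells can give false staining. Fibrinogen is a good alternative if background is high.
- We can also check unstained sections by Cy5 fluorescence, which is much more sensitive than brightfield. Residual dye may have shifted, so this would be supporting evidence only.
- We can measure interlobular area on the existing H&E scans, giving you an oedema comparison even if staining fails.

Please send any photographs of the fresh samples, as these document the overall leak, and tell us if the formalin turned blue, which would support washout. If you kept frozen tissue, leave it unfixed, as it could provide unwashed cryosections for fluorescence or a formamide extract to read at 620 nm.

Shall we go ahead with those four blocks?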